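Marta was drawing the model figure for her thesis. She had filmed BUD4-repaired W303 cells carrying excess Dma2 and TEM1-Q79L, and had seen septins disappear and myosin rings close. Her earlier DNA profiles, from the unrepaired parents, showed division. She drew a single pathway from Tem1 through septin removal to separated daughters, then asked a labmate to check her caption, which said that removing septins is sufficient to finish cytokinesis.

The caption does not follow, because the pathway joins observations from two genotypes that behave differently. Under excess Dma2, hyperactive Tem1 clears septins and supports colonies with either BUD4 allele. Division returns in DNA profiles only with W303's truncated allele. The cells Marta filmed can thus lose their septins, constrict and still remain joined.

Before redrawing, she should obtain control, DMA2-only, TEM1-Q79L-only and double strains with each allele, keeping the fluorescent markers identical. All eight need spot tests and cytometry, with galactose added 30 minutes before G1 release and samples continuing into the next cycle. She should film the repaired set plus the unrepaired DMA2-only and double strains.

Once the unsuppressed block is confirmed in both backgrounds, she can make a table with one row per allele and columns for clearance, constriction, 1C recovery and growth. Each arrow in her model must be supported within a single row. Where rings close but 1C fails to return, she should draw a possible later block in septation or separation, with its mechanism marked unknown.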